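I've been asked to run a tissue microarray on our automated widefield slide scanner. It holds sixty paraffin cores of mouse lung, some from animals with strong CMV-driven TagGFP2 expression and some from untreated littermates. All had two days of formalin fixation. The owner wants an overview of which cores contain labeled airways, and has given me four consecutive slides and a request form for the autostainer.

Cells loaded with TagGFP2 can lose much of their brightness during embedding and still be conspicuous. That should be as true on a scanner as through eyepieces. Sending everything to the autostainer would use time and reagents, and its hot retrieval cycle might ruin a signal I could scan this morning.

So slide one gets no antibodies. I'll melt its wax briefly at 60°C, clear it in xylene for three minutes twice, and give it three minutes each in 95% ethanol, 75% ethanol and water. After mounting in Vectashield with DAPI, I'll focus on nuclei and scan FITC promptly. Autoexposure stays off, so every core gets one setting, just short of saturating the brightest cells. The littermate cores will define background, and a red scan will flag likely autofluorescent objects that shine in both colors.

I can't assume our processor spares the reporter, given how experiences differ between labs. Slide two will be my immunostained check before I call any core negative. If the same airways light up, the direct scan is supported. If many more cells appear, I'll report from the antibody slide.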